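Dear student,

A brain spectroscopist would naturally assume that a resonance at 3.56 ppm means myo-inositol. In mouse lumbar spinal cord, though, most of it is probably glycine, which resonates almost on top of it. A rise can thus be blamed on the wrong metabolite unless myo-inositol's other resonances are checked.

An enzymologist may similarly trust a gel band to show that a copying enzyme has switched onto an intended template. Yet switches onto spare copies of the original template give products of matching length, which sequencing tells apart. Both researchers have taken a location for an identity.

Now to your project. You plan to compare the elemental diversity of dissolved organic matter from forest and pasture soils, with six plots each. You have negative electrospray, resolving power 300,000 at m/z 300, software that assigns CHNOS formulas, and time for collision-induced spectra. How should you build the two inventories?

You too will be naming things by where they fall, and where several fall together, only the anticipated one gets recorded. Your resonance is a peak roughly 1 mDa wide, and your glycine is any ion the software was never allowed to propose. Both inventories could look too simple, and a real difference could vanish. Fragments provide your second view, though unlike sequencing reads they cannot apportion the signal.

In this material, ions bearing P, Cl or F can sit beneath symmetrical peaks with unique formulas, particularly CHOS ones. Recalibrate on CO₂ and H₂O losses, and keep unassigned peaks. Match measured precursor-product differences to a broad library, including phosphorus and halogen losses, at ±0.2 mDa. Before any subformula filtering, tally the matches that contradict each formula. Where these consistently beat decoys, list the peak as possibly mixed and reassign it with the missing elements.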